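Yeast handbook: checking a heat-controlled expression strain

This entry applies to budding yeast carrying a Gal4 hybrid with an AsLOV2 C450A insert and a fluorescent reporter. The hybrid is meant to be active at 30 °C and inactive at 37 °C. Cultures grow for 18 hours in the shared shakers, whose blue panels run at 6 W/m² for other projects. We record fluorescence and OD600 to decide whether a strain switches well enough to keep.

1. **Shield the temperature cultures for the whole incubation.** Use foil, leaving the caps free to breathe. C450A is often treated as blind because it cannot form the flavin adduct, but hours of modest blue light can still push it into a lit-like state. An exposed 30 °C culture may already be off, leading you to discard a good strain.

2. **Work out what an exposed tube receives.** Irradiance multiplied by time gives 6 W/m² × 64,800 s, or about 390 kJ/m². Roughly 350 kJ/m² is sufficient in shaken E. coli, and the lower limit is unknown.

3. **Record low output as the prediction for exposed tubes.** For a dark-active hybrid, allow for a loss of tenfold or more, by analogy with thermal switching. The light evidence comes from one bacterial factor, so the following steps check it in yeast. Unwrapping tubes just before reading should have little effect.

4. **Grow three sets.** Use 30 °C wrapped, 30 °C exposed and 37 °C wrapped, so that each treatment changes one thing. In each set, include plain Gal4 to reveal general effects of heat or light, and a strain without Gal4 to establish background.

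5. **Measure the liquid temperature.** A panel that warms the medium by a few degrees can imitate a light response.

6. **Calculate repression.** Divide fluorescence by OD600 to correct for growth, then divide the wrapped 30 °C value by each treated value. Real switching moves the hybrid toward background while plain Gal4 stays high. Judge thermal performance from the wrapped pair.

7. **Run an exposure series before ever omitting the foil.** Include the full 18 hours, since passing a short test says little about overnight growth. If shielding is impractical, G528A/N538E may weaken the light response, but needs the same validation. T406A/T407A mainly weakens the heat response you want to keep.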